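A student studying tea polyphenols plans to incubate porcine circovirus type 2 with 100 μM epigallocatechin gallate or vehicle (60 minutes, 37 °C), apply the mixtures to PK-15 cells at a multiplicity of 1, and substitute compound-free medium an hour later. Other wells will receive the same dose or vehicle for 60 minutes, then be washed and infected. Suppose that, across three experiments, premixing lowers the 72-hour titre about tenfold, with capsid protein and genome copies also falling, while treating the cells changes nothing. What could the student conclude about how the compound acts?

The student could conclude that EGCG most likely acts on the virus particles, reducing their ability to start an infection. A tenfold fall in titre across three experiments, accompanied by less capsid protein and fewer genomes, shows a real reduction in infection, and it appears only when the compound meets the virus.

The premixed inoculum does carry EGCG onto the cells for an hour, so could the cells be the real target? The pretreated wells argue against this. They received the full 100 μM for the same length of time and remained just as susceptible. A cellular effect would have to be strong enough to cut the yield by 90%, yet disappear almost immediately on washing. That is possible, but much less likely than direct binding, since EGCG readily sticks to proteins and this virus has an exposed protein capsid.

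The reasonable interpretation is therefore that EGCG interacts with the capsid and hinders an early step, such as attachment or entry. The experiment does not identify which step, or whether the particles are permanently inactivated.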